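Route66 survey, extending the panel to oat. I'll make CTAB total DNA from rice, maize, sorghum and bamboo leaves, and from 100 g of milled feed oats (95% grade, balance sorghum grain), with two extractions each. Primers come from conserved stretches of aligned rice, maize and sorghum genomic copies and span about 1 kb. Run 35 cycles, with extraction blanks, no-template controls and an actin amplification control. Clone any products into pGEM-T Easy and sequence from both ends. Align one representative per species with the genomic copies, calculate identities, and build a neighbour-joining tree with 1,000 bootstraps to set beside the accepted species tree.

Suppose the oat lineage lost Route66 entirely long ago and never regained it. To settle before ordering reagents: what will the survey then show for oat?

The feed oats are 5% sorghum, so the 100 g sample includes about 5 g of a species that carries Route66 and was used to design the primers. Once milled, it will enter both extractions.

That is ample for PCR. Even if sorghum supplied only 1% of the DNA, a 50 ng reaction would contain roughly 600 sorghum genome copies, readily detected in 35 cycles. With no oat copy to compete, the Route66 product would come entirely from sorghum.

The survey will therefore score oat as falsely positive, with a band of about 1 kb. Its clones will be identical or nearly identical to sorghum Route66, and the "oat" representative will group with sorghum, probably with strong bootstrap support. Because oat is closer to bamboo and rice in the species tree, this will look like a recent horizontal transfer from sorghum.

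The controls will not expose the error. Extraction blanks and no-template reactions will stay clean because the contaminant is in the starting material, actin will amplify normally, and the duplicate extractions will agree.

Change the oat source before ordering. Grow verified oat seed and extract from seedling leaves, handled separately from the other grasses, then check the DNA with a sorghum-specific marker. If the lineage has lost Route66, clean oat DNA should give an actin product and no Route66 product.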